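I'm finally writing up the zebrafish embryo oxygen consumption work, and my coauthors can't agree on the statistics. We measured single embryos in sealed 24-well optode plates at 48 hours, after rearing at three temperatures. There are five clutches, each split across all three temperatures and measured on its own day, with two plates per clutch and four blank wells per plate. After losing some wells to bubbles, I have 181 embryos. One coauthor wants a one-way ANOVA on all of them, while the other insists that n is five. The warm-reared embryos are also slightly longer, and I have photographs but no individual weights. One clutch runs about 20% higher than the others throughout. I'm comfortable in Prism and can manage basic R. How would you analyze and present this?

Use a mixed model on all 181 embryos, with clutch providing the replication, so your second coauthor is closer. Subtract each plate's mean blank, then use lmerTest with temperature as a factor: lmer(log(rate) ~ temp + (1|clutch) + (1|clutch:temp) + (1|plate)). Give plates unique IDs and get Tukey comparisons from emmeans. Repeated measures ANOVA on the 15 mean log rates in Prism should agree closely.

Keep the high clutch, noting that clutch and day are inseparable. Report rates per embryo, then add log length from the photographs as a secondary analysis. Check staging too, since warm embryos are developmentally older at 48 hours.

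Plot embryos faintly behind five connected sets of clutch means, and report percentage differences with 95% confidence intervals.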